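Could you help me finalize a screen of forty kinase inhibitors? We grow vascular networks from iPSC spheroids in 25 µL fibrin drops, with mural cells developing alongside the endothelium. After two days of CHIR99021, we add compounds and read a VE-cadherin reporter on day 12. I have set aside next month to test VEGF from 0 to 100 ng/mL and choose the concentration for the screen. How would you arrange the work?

Skip the titration and screen in two media. These cultures build roughly as much network without added factors, so there may be no half-maximal dose to find. Supplements mainly increase outward sprouting, whereas basal networks start within spheroids. An inhibitor can destroy vessels under one condition and spare them under the other.

Spend the month on a pilot, because this approach has had little validation across lines. Confirm that both media support networks and that supplements increase sprouting around day 6. Try 20 µM DAPT as a medium-dependent control. If basal networks fail, substitute the lowest supplementation that supports them.

Then run all forty inhibitors on days 2–12 in serum-free basal medium and in that medium plus 50 ng/mL VEGF and 20 ng/mL FGF2. Feed every three days, and put both conditions, each with vehicle wells, on every plate.

Measure area and branching, noting sheets and rounded cells separately. Call a hit whenever either condition departs from its own vehicle beyond normal control scatter, and repeat it in independent differentiations.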